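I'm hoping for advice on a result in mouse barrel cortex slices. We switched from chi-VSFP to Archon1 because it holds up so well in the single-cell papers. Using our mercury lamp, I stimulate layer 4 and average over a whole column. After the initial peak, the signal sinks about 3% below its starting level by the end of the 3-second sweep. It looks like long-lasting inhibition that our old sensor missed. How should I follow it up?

First find out whether it sinks without stimulation. Archon1's stability in laser-lit cells doesn't predict its baseline in lamp-lit tissue, where excitation is weak and you also collect background. It can look dimmer than chi-VSFP yet fade more, by several percent per sweep, which would cover your dip. Evidence for that figure is slim, so measure it yourself.

Take unstimulated sweeps of each column with identical lighting and duration. Compute (stimulated − unstimulated) / resting fluorescence, then apply that correction to a separate unstimulated sweep. Pursue inhibition only if the corrected dip clearly exceeds the residual there.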